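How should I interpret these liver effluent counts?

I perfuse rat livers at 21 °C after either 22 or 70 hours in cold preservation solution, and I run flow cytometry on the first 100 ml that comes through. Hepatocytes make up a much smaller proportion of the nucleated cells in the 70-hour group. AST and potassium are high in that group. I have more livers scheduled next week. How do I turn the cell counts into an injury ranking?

**Best answer:** Don't rank them from that fraction. Scarce hepatocytes alongside high AST and potassium suggest severe damage. Such livers shed intact hepatocytes later in perfusion, so early counts can put the groups backwards.

Next week, set aside the first 100 ml and loop about 400 ml through each liver for three hours. Sample that pool, thoroughly mixed, before flushing. Divide hepatocytes by total nucleated cells and multiply by 100. Expect the worse group to score higher, but verify this against AST and bile production, as the supporting evidence remains modest.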